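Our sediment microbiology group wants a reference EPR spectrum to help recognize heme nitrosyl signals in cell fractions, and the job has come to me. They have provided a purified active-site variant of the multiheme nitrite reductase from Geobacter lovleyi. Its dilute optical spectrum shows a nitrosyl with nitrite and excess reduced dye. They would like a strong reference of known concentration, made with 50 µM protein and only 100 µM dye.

Can I equate protein concentration with nitrosyl concentration? Only if the complex forms completely and stays put. If it loses NO, turnover will use up this little dye and might leave me with half the intended signal or less.

I don't know how well experience with related enzymes transfers, so I'll first watch the heme bands at 10 µM with the same reagent ratios. Fast, lasting conversion would mean I can simply freeze.

Otherwise, I need a large reservoir of free NO to keep the sites filled. After half an hour with dye and 2 mM nitrite in anaerobic pH 7 HEPES, I'll add diethylamine NONOate to 1.5 mM, about 30 equivalents. The stock will be 20 mM in oxygen-free NaOH, at pH 11 or more. I'll allow another capped hour, adjusted to the optical plateau, then freeze anaerobically. The wait matters because reduction in variants seems to advance only as the proximal ligand slowly comes off.

A tube frozen before the donor will reveal any line-shape change. The concentration on my label will come from double integration against Cu-EDTA, measured without saturation near 100 K.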